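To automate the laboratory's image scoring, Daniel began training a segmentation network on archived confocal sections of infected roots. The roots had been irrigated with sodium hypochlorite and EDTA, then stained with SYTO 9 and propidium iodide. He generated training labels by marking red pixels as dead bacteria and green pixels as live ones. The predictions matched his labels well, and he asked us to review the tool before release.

Dentin itself can fluoresce red with these stains after hypochlorite, and EDTA aggravates this. The signal diminishes with depth like real killing, so Daniel's labels may teach the network to exaggerate disinfection. The effect is not widely confirmed, but he can look for it by feeding the tool identically treated and imaged bacteria-free roots. It should find almost no dead cells. He should relabel diffuse matrix and rings around tubules as background, and keep hypochlorite out of future specimen preparation. Images that remain ambiguous should be flagged as confounded, with killing assessed by culture.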